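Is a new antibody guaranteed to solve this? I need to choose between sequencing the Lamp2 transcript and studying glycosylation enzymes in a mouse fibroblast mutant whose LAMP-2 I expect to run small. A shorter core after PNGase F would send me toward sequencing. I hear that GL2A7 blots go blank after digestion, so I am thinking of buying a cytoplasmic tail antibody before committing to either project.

A band appears only when protein reaches the membrane and antibody binds it. Digestion might disrupt either, so a replacement is a good bet without being certain. GL2A7 does lose its signal after PNGase F, but results differ across labs, so test your lysate with and without enzyme, probing for LAMP-1 too. If LAMP-1 shifts and only digested LAMP-2 vanishes, try a tail antibody matched to your isoform and validated on deglycosylated mouse LAMP-2. A blank is no evidence of truncation, so choose your project only after seeing both mutant and wild-type cores.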